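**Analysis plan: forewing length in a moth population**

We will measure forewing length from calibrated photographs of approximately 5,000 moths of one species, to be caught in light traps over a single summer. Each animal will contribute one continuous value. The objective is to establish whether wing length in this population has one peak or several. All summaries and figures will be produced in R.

We will apply Hartigan's dip test (`diptest::dip.test`) to unrounded lengths and display them with `DataVisualizations::MDplot`. Default `vioplot` will not be used to count peaks, because even in very large samples it renders two equal Gaussian groups, about 2.5 within-group standard deviations apart, as one bulge.

If neither the test nor the display indicates several modes, the result will read "no evidence of multimodality". If p is below 0.05 and the display has two or more clear peaks, we will report wing length as multimodal and identify both methods.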